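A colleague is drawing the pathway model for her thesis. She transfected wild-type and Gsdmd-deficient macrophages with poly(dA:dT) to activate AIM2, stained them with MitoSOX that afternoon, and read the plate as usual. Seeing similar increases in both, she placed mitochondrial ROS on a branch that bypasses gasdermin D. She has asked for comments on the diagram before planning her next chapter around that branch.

The independent branch is not yet justified. Wild-type wells probably lost more cells to rupture, so the same total fluorescence may have come from fewer, brighter cells. Dividing by untreated wells cannot repair this, since those wells suffered no such loss.

She should repeat the experiment with parallel sets lacking or containing 5 mM glycine, supplied an hour before transfection and kept through the final read. Gasdermin D still forms active pores in glycine, but the cells resist bursting and remain measurable.

The decisive control is lactate dehydrogenase in supernatant taken before staining. Release, calculated as 100 × (sample − unstimulated)/(fully lysed − unstimulated), should become similar between genotypes. She cannot assume this, as the approach has little validation across triggers. She should also count cells, because AIM2 activation can drive these knockouts into apoptosis, which glycine does not prevent.

If protection reveals a larger wild-type increase over its matched baseline, the diagram needs an arrow, possibly indirect, from gasdermin D to ROS. If the increases remain alike, her branch is more defensible for that time point.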